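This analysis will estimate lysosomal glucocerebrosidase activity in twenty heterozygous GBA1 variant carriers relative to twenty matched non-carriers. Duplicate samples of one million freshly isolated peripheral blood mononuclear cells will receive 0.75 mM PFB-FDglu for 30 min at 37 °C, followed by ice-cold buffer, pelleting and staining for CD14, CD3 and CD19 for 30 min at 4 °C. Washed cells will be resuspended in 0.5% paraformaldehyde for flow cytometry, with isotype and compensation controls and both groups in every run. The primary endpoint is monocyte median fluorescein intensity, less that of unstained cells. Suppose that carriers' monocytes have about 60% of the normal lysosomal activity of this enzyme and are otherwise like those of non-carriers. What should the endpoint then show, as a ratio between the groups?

Let's follow the substrate. Monocytes take up PFB-FDglu largely by pinocytosis, which delivers it to lysosomes. Cleavage releases a fluorescent product that is retained in the cell, and chilling largely stops further uptake and turnover. Since the groups are otherwise alike, we expect uptake, retention and pH effects on fluorescein to cancel in the ratio.

We should ask whether other enzymes contribute, because subtracting unstained cells removes autofluorescence but leaves any off-target cleavage. The candidates are non-lysosomal GBA2 and cytosolic GBA3. However, this polar substrate's delivery route favours lysosomes, and monocytes are rich in lysosomal glucocerebrosidase, so we expect that enzyme to dominate.

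Now we can size the effect. If a fraction b of the non-carrier signal is unrelated background, our ratio becomes 0.6 + 0.4b. Taking a rough background of 5 to 15%, we get 0.62 to 0.66. To reach 0.8, we would need half the signal to be nonspecific, which is unlikely in gated monocytes. A parallel tube pretreated with conduritol B epoxide would estimate that background and sharpen the figure, but should not change the reading.

So we should expect a carrier to non-carrier ratio of about 0.6, probably slightly above it at roughly 0.65. The endpoint should show the reduced lysosomal activity close to its true size.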